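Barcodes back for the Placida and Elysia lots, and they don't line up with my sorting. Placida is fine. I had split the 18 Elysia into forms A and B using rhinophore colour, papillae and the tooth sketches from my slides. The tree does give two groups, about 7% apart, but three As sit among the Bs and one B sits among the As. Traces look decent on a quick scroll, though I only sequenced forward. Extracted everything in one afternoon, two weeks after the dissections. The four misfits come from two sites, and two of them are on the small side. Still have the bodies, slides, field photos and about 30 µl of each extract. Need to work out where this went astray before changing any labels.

My best bet is that you have two species and your sorting characters don't separate them cleanly. Rhinophore colour and papillae vary with size and condition, and teeth change with growth, which could explain the two small animals. A tube mix-up or contamination comes next, although one simple swap can't account for four misfits. Forward-only reading won't create a 7% split from clean traces.

The deciding test is to re-extract the four misfits from the bodies, with one well-behaved A, one B and a blank. Use fresh reagents and sequence both directions, running the old extracts alongside.

- If old and new extracts both repeat the result, the barcode belongs to that body, so the problem is the sorting or an earlier labelling slip.
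- If the new extract fits your sorting and the old one still doesn't, there was a swap or contamination on extraction day.
- If both now fit your sorting, the error came during the first PCR, sequencing or file naming.

While that runs, there are three free checks.

- Match each body to its field photo and recorded size, and check slide numbers against your dissection notes. Resequencing can't reveal an animal returned to the wrong vial. Photos that fit one form and teeth that fit the other could mean a switched slide.
- Inspect the traces for double peaks where the two groups differ, and see whether the misfits were next to the other form in the rack. Translate the reads too, as stops or frameshifts suggest a pseudogene.
- Have someone rescore all 18 blind, one character at a time, using leading teeth on the slides themselves for size and shape. You may find one character follows the DNA and the others follow size. If you sorted on smooth versus denticulate edges, check along both limbs, since one radula can carry both, and treat "smooth" as unconfirmed without SEM.

If the barcodes hold but the misfits still look convincingly like the other form, add a nuclear marker such as H3 or ITS2. Agreement with the barcodes points to unreliable characters, while agreement with your forms suggests introgression. Meanwhile, keep the original labels and record clade separately.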